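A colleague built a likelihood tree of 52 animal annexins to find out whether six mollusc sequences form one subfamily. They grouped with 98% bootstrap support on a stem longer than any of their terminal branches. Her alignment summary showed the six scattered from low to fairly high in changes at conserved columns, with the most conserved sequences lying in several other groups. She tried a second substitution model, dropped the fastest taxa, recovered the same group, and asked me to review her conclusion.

Her conclusion is reasonable. A well-supported clade can be an artifact when its members are the least diverged sequences, left together by ancestral residues as faster relatives attract each other across short internodes. That would call for ranking divergence independently of the tree, repeatedly removing the fastest sequences, and asking whether rank predicts membership. Here, however, the six span a range of divergence, the slowest sequences fall elsewhere, and the long stem indicates many shared changes. Her usual checks are sufficient, and she can report the subfamily as supported by this protein.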